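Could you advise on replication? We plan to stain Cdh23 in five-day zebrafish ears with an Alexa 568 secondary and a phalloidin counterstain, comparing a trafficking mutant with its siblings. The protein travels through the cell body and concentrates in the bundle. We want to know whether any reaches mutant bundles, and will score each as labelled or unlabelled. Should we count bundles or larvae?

You have a cargo that is plentiful at its endpoint and scarce along the way. That arrangement misleads when a conclusion rests on the scarce pool, since a stain that can't see it in controls can't see it decline. Conjugated secondaries do miss cell-body Cdh23, and its loss in myo7aa mutants takes biotin, avidin-peroxidase and tyramide amplification to reveal.

Your question, though, concerns arrival alone. The cell bodies may well be blank, but they contribute nothing to your score, and this kind of stain shows bundles well. Go ahead with the Alexa secondary. Use phalloidin to locate bundles, score them blind, and calculate the labelled fraction for each animal. Treat larvae as your replicates, drawing them from several clutches.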